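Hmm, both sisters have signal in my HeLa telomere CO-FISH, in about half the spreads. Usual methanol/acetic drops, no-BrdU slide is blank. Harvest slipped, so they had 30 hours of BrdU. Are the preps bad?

The spreads are probably fine, but I'd repeat the labeling before scoring exchanges. Thirty hours lets many HeLa cells enter a second S phase. That alone should remove signals, though, so doubles suggest surviving BrdU strands, and your blank control argues against accidental denaturation.

1. Retreat spare slides with fresh Hoechst (0.5 µg/ml, 15 minutes), twice the UV and fresh exonuclease III. If the doubles disappear, strand removal was incomplete.
2. Repeat with fresh 10 µM BrdU/BrdC (3:1) for 16 to 18 hours, including colcemid for the last two. This addresses both weak substitution and second cycles.

To see whether the old harvest is salvageable, stain one slide with Hoechst plus Giemsa. Harlequin chromosomes mark second divisions, and if they're common, use it only for optimizing.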